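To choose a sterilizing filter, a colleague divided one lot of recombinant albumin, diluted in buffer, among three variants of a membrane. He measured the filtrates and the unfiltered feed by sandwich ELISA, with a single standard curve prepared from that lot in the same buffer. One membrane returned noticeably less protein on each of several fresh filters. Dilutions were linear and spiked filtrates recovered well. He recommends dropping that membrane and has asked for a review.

Numbers like these arise when one antibody captures a protein, a second detects it, and a standard curve converts the signal into concentration. The conversion assumes that sample and standard give equal signal per unit mass. That can fail severalfold when they are different protein variants, even if each antibody binds both well, possibly because capture changes the site that the detector needs. Linear dilution would not reveal the error, and each variant would need its own calibration.

Here, however, the variants are membranes. The feed, the filtrates and the standard all contain albumin from one lot in one buffer. There is no second form of the protein to calibrate, so his single curve is the right choice.

He should finish in the ordinary way. For each filter, calculate recovery as 100 × filtrate concentration / feed concentration, using dilutions within the working range. Compare the means and spread at equal filtered volumes, and choose a membrane that meets the recovery requirement. I support dropping the one that consistently loses more.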